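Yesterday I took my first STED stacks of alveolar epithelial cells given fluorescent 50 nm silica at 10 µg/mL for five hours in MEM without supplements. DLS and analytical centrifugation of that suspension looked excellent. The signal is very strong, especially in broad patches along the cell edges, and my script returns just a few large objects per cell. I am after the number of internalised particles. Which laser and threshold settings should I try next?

Settings are unlikely to rescue these slides. The patches are probably agglomerates that formed on the membranes because the medium lacked serum, something neither suspension test would reveal. Excitation low enough to avoid saturation will lose individual particles, and watershed has no valleys to follow within a patch.

Repeat the exposure with stock freshly diluted into MEM plus 10% fetal bovine serum. Adsorbed proteins probably make the silica less sticky. Keep your dose, which is close to 9 × 10¹⁰ particles/mL, and your five-hour incubation, then wash twice and fix.

Let the first coverslip tell you whether dispersion is adequate. You want scattered spots with no broad patches. Should patches return, use fewer particles. Also verify intact membranes with a lactate dehydrogenase assay.

Then image entire cells at about 30 nm per pixel and 130 nm per slice. Run deconvolution, Otsu thresholding, and watershed, keeping objects enclosed by the filled membrane outline. Present these as object counts obtained with serum, because unresolved particles can share a spot.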